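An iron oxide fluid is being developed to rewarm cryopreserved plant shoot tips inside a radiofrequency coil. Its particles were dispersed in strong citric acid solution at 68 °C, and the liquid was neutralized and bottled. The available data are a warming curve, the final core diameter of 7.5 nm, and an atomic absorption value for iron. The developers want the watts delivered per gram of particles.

Consider what each instrument sees. Warm citric acid splits iron between surviving cores and etched material, meaning complexes and ultrasmall paramagnetic fragments. Let c be the concentration of core oxide, which is about 70% iron, and d that of etched iron.

Atomic absorption sees both, giving A = 0.70c + d.

Heating comes almost entirely from cores, so a volume V yields P = SLP × cV, where SLP is specific loss power. Dividing P by the apparent oxide mass, AV/0.70, returns SLP × F, where F = 0.70c/A. Since F is often near one half, we need c independently.

A magnetometer supplies it. For a frozen aliquot of volume v, with diamagnetic background removed, the high-field moment is m = σcv + kH. Saturated cores contribute the constant, while paramagnetic iron contributes the slope. Extrapolating to H = 0 therefore isolates m₀ = σcv.

Hence c = m₀/(σv), and SLP = P/(cV), with cV in grams and P equal to heat capacity times the corrected warming rate. Cores this size have a specific magnetization σ near 50 A·m²/kg, and any error in it passes proportionally into SLP. Finally, calculate F as a check, expecting about one for a citrate-free control.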